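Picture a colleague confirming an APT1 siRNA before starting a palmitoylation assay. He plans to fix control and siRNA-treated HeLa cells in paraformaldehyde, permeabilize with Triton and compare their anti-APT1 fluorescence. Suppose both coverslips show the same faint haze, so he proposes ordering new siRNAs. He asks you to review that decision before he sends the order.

Endogenous APT1 can be present yet invisible after Triton, so matching haze does not show that knockdown failed. SDS and heat retrieval reveals mainly mitochondrial staining, though labs' results differ and he should test it himself. He should stain both cultures again, comparing Triton against 30 minutes of 5% SDS at pH 9.0 followed by 95°C for 5 minutes. If neither separates the cultures, he should check expression and depletion by blot. If only retrieval gives a signal that the siRNA removes, he should adopt retrieval and keep his siRNA.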